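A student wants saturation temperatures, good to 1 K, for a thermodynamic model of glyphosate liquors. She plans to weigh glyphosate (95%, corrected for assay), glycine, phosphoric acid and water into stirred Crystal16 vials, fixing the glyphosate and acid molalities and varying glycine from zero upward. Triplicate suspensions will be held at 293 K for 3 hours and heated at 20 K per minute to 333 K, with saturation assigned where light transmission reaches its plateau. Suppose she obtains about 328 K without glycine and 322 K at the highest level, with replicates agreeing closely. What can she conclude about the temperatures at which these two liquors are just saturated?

Let's turn the ramp into times. At 20 K per minute, we go from 293 to 333 K in two minutes, so her 1 K tolerance corresponds to three seconds. For the clear point to equal the saturation temperature, heat must reach the liquid and the last crystals must dissolve within about that time. The three-hour hold only equilibrates the suspension at 293 K, leaving all the excess solid to dissolve during the ramp.

How long might that take? As a rough estimate, crystals tens of micrometres across need tens of seconds to minutes near saturation, where the driving force approaches zero. The liquid may also trail the heating block by several seconds or more. A combined delay of just 15 to 30 seconds gives us a reading 5 to 10 K too high. The optics could miss the last few crystals and declare clearance early, but we have no reason to expect that to cancel so large a lag. Replicates share these biases, so they can agree closely and still be wrong.

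Can we at least keep the 6 K difference? That requires equal lags in both liquors. Glycine changes the acid speciation and may change the solubility curve, the amount of solid left after the hold and its dissolution rate. The lower clear point suggests that glycine increases solubility, but some of the shift could be kinetic.

She can therefore conclude only that 328 and 322 K are clear points at this heating rate. The true saturation temperatures are probably lower by several kelvin, possibly ten or more, and neither they nor their difference is established to 1 K. We would repeat at about 0.1, 0.2 and 0.5 K per minute, extrapolate to zero rate, and check both liquors with long isothermal holds just above and below the resulting temperatures before fitting the model.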